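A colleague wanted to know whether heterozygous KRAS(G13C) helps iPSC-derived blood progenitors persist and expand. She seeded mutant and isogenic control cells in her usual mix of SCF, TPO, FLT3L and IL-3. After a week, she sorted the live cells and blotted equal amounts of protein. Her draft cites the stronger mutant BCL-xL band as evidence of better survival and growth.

Replace that claim with viable counts from equally seeded cultures in SCF plus FLT3L, with and without IL-3, alongside the usual mix. Calculate mutant yield over control yield, and measure EdU uptake and Annexin V/7-AAD staining with dying cells retained. Mutants generally divide and survive better in the two-factor medium, yet finish with fewer cells than controls once IL-3 is included. The blot sampled only survivors, so a strong band can come from a losing population. Because laboratories disagree on this reversal, she should check it across separate differentiations.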